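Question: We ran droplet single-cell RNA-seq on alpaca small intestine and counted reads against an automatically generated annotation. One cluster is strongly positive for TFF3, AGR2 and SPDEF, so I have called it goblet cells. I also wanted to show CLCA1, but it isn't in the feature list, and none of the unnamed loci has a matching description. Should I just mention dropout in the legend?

Best answer: Rank that cluster's markers by fold change, and check the protein behind any name that makes no sense in goblet cells. An imperfect annotation can put counts under an unrelated gene's valid symbol, which both your searches would miss. In horse EquCab3.0, for instance, mast cell tryptase appears to be labelled RET. Translate each surprising candidate from your own reference and align it with human CLCA1, comparing length, homology and conserved residues. Your gene may not be mislabelled, but if one matches, plot that row and give both names.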